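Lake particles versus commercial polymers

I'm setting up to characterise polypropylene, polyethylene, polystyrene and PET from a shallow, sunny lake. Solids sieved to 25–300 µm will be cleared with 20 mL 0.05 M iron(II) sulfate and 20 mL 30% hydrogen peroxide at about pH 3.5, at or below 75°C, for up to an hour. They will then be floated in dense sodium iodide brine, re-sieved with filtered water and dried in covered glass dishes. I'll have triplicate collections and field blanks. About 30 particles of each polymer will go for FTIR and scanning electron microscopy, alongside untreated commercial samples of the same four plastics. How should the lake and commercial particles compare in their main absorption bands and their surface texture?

Let's separate the readouts: FTIR responds to chemical bonds, and electron microscopy to surface relief. Could our cleaning fake weathering in both? Fenton radicals are short-lived and attack natural organic matter much more readily than these solid polymers. An hour at or below 75°C should do little compared with prolonged sunlight, so unweathered particles should emerge essentially unchanged. Processing some commercial material would confirm that.

Could residues mislead us? Iron deposits or leftover biofilm can add hydroxyl absorption and roughness, while sodium iodide should rinse away. These might affect weak bands, but are unlikely to hide the polymer fingerprints or mimic cracks running into the plastic.

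We should therefore see matching main bands, at approximately 2915, 2848, 1465 and 720 cm⁻¹ for polyethylene; 2950, 1455 and 1377 for polypropylene; 3026, 1601, 1493 and 697 for polystyrene; and 1715, 1240 and 1095 for PET. Many lake particles should also show carbonyl absorption near 1715 and a broad hydroxyl band near 3400, although PET's own carbonyl masks the former. Their surfaces should generally be more pitted, cracked and flaky than the smoother commercial samples, consistent with environmental weathering.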